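When more EDTA stops speeding up cyanobacterial photosynthetic membranes, it is tempting to conclude that nothing remains to be gained. But EDTA, added to relieve proton backpressure, also detaches the light-gathering antennae. In dim light, that loss hides much of the benefit.

Blue-native gels can mislead too. The dye that charges protein complexes for separation can knock the head off ATP synthase, so a finished enzyme seems half built. Trying another detergent cannot expose this while the dye remains. Both procedures remove a weakly attached part, and the loss passes for biology.

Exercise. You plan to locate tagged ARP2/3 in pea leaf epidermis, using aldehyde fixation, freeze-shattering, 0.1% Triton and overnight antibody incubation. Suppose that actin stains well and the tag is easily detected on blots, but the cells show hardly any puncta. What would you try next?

Solution. The actin shows that antibodies got in. Triton, however, corresponds to the EDTA and the dye, and a complex perched on membranes and filaments may come away as the antennae and enzyme head do. Calling it scarce in the epidermis would be premature. Unlike antennae, it cannot usefully be added back, since its original position is what you want.

ARP2/3 can be extracted from aldehyde-fixed pavement cells even though it resists 1% Triton in microsomes. The demonstrated remedy is crosslinking with MBS, and changing to saponin has not been shown to replace it. Give fresh tissue 20 minutes in 400 µM MBS, then an hour in 200 µM MBS with 2% formaldehyde and 0.5% glutaraldehyde. Include 0.05% Triton in both baths, and continue as before. For pea this remains a suspicion, so image MBS-free and untagged samples at identical settings. If extraction is responsible, puncta should return only in tagged, MBS-treated tissue.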